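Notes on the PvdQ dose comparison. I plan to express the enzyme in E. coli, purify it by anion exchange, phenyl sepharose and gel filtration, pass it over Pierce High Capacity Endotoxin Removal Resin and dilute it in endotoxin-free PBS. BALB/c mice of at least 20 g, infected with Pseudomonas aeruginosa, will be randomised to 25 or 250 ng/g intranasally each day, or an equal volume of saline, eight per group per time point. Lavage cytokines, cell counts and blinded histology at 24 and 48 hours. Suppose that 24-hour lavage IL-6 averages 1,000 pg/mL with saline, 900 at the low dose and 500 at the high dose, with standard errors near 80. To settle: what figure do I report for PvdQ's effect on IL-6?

Let's start with what else goes up the nose. The enzyme comes from E. coli, so it could carry endotoxin that the saline lacks. Polylysine removal resin is meant for soluble proteins that release endotoxin readily and don't stick to the resin themselves. Does PvdQ qualify? It is soluble, and although it has a hydrophobic pocket, that pocket holds a single acyl chain and is unlikely to sequester lipid A. Three chromatography steps also precede the resin. Some protein could bind to it, but measuring concentration afterwards covers that.

Now we size the residue. A 20 g mouse receives 0.5 or 5 µg of enzyme. Even at a pessimistic 100 endotoxin units per milligram, the high dose carries 0.5 units, roughly 50 pg. Appreciable lung inflammation generally takes nanograms or more, and these lungs already contain Pseudomonas shedding its own endotoxin. Contamination would also tend to raise IL-6, whereas we see a fall. Explaining that by tolerance or primed bacterial clearance would take far more endotoxin than we expect, so this concern doesn't hold up.

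Next come the numbers. Each difference from saline has a standard error of about 80 × √2, or 113 pg/mL, giving a 95% interval of roughly ±235. The doses differ by 400 pg/mL, well beyond that, so averaging them into a 30% reduction would describe neither.

We therefore report the effect by dose. At 250 ng/g, PvdQ lowered 24-hour lavage IL-6 by 500 pg/mL, or 50%, with a 95% interval of roughly 265 to 735 pg/mL. At 25 ng/g, the estimated reduction was 100 pg/mL, or 10%, with an interval running from a 135 increase to a 335 decrease, so no effect was demonstrated. If we need one headline figure, it is 50% at 250 ng/g.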